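Dear student,

An amyloid researcher would naturally assume that protein clusters silenced by an inhibitor of formation on fibrils must have formed on fibrils. But one such inhibitor also inactivates clusters that arise independently, which a chemically unrelated inhibitor leaves active. A tool with two effects can thus suggest a false origin, and a different tool can expose it.

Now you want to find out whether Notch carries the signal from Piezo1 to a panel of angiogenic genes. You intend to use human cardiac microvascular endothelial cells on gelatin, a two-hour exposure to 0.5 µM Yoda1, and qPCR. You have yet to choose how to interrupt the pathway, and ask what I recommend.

You too will be tracing a route by what vanishes when it is blocked, so anything else your blocker silences will seem to travel that route. Notch stands where the fibrils stood, and genes answering to calcium by other means are your independent clusters. A drug that dampened calcium would sweep them into the Notch category.

The customary choice, 10 µM DAPT, does dampen it. Given with Yoda1, it lowers entry by nearly a third, so a modest loss of induction cannot alone establish γ-secretase or Notch involvement.

Build your experiment around 5 µM GI254023X, with DAPT as a comparison. Inhibiting ADAM10 this way suppresses Notch1 cleavage while entry shows no detectable change. Verify cleavage at 30 minutes, run matched fura-2 wells with each drug present, and count a gene as pathway-dependent only when the calcium-sparing block reduces its induction.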